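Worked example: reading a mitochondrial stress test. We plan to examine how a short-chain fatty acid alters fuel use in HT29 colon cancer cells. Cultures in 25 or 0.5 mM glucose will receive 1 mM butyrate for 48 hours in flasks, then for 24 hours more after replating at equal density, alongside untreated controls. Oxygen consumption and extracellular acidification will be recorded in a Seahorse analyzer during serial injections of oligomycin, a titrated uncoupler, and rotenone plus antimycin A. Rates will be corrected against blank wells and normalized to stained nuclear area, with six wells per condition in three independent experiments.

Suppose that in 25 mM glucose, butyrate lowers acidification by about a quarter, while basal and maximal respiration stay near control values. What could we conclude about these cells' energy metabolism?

Acidification comes mainly from lactate export and respiratory carbon dioxide. Since respiration is steady, the fall points to less lactate production. Could three days of butyrate simply be killing cells? At 1 mM it mainly slows HT29 growth, and equal replating and normalization to nuclear area account for differences in cell number. A substantial dying population should also lower respiration, especially the uncoupled maximum, yet that is preserved. Toxicity is therefore an unlikely explanation.

In high glucose, butyrate reduces glycolytic lactate output while leaving mitochondrial respiration and spare capacity intact. The cells rely proportionally more on oxidative metabolism because glycolysis has fallen, with no increase in respiration itself.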